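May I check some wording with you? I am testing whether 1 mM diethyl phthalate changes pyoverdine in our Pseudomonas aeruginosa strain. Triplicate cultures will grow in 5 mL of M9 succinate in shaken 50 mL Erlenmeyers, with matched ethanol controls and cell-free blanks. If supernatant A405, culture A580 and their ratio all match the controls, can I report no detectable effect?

Yes. A negative needs a second look when it comes from microplates, since King B plates can miss pyoverdine reductions that some plasticizers cause in P. aeruginosa grown in M9 succinate flasks. Your cultures will already be in that medium, shaken and at one-tenth fill, so there is no further format to move to. Several plasticizers simply produce no significant reduction there.

Run the experiment as planned. If treated and control cultures agree, write that diethyl phthalate had no detectable effect on your strain's pyoverdine at 1 mM in shaken M9 succinate flasks.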